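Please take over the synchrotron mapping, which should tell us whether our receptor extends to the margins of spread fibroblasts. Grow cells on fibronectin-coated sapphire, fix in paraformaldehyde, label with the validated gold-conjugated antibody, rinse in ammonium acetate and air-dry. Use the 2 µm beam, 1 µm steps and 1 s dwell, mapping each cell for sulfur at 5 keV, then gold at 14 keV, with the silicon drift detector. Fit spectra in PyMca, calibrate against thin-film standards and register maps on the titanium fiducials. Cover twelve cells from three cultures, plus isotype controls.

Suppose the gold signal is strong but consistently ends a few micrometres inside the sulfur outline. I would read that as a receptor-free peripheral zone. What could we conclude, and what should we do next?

A thin margin gives little signal, so I first considered whether the gold simply drops below detection. However, sulfur tracks protein thickness, whereas surface label tracks membrane area. A lamella roughly 0.2 µm thick should therefore lose its sulfur signal before strong gold labelling fades, which is the opposite of your pattern. The 2 µm beam could shift apparent edges by about a micrometre, but hardly several. Misregistration would give a lopsided gap, and air-drying precedes both maps, so it should move both outlines together.

The larger concern is that the maps are sequential. A field 60 µm across takes about an hour, and overlapping steps expose each point for roughly four seconds. Assuming a flux of a billion to ten billion photons per second, I roughly estimate 3 to 30 million gray from the 5 keV scan, where absorption is far stronger than at 14 keV. Dried cells sometimes tolerate this, but it can also cause mass loss, shrinkage and lifting of thin edges. Laboratories report mixed results on such shrinkage. A 10% contraction of a cell with a 25 µm radius would move its margin 2.5 µm.

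The sulfur scan could thus record the edge as the beam first reaches it, while the gold scan records a cell that has since retracted, carrying its label inward. The titanium fiducials would stay put and register perfectly. Isotype controls would not reveal this, and all twelve cells could agree because they share the same scan order. Gold M emission in the first scan might offer a clue, but it overlaps sulfur too closely to be decisive.

I would not yet conclude that the periphery lacks receptor. I am confident that the design leaves beam-induced retraction open, though unsure whether it occurs at your flux. Next, map fresh cells with gold first and sulfur second, and photograph their outlines optically before and after each scan. If gold still ends inside the original, unmoved edge, a zone depleted of accessible receptor becomes likely.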